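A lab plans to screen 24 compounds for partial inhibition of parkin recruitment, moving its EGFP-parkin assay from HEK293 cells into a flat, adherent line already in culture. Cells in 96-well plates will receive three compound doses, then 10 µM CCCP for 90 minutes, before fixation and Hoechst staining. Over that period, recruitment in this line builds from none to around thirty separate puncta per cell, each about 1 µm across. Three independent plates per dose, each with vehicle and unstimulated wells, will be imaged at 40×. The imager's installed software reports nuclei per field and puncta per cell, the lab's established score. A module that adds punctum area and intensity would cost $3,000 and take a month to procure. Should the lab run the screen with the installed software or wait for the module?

Your choice turns on whether a partial inhibitor would lower the count, or whether the count could stay put while recruitment fell. Counting fails badly when mitochondria collapse into one or two perinuclear clumps, because stronger recruitment can then give fewer objects. That would be a real concern in changing cell lines, but you already know that this line goes from none to around thirty separate puncta over your 90 minutes. That leaves a wide range in which slower or weaker recruitment can register.

Could the optics blur that range? Objects about 1 µm across are resolvable with a typical 40× objective, and flat cells keep most of them near one focal plane. Counting noise should be modest when averaged over many cells, and three independent plates per dose, each with vehicle and unstimulated wells, will show you both the assay window and its variability. Cell loss could masquerade as inhibition, but your score is per cell, and nuclei per field will flag wells that have emptied.

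The remaining way for a tidy screen to mislead you is a compound that leaves thirty puncta but makes each one dimmer. I can't rule that out for every compound. However, puncta are counted only once they rise above the diffuse EGFP background, so reduced recruitment should generally leave fewer detectable ones. The buildup you describe already shows the count following recruitment in these cells over this interval, and nothing you have stated points to an effect confined to size or brightness. Intensity would also bring its own dependence on how much EGFP-parkin each cell expresses.

The module would therefore cost you $3,000 and a month to add detail to a response you can already measure. I'm confident that puncta per cell is adequate for finding partial inhibitors here, so run the screen now with the installed software.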